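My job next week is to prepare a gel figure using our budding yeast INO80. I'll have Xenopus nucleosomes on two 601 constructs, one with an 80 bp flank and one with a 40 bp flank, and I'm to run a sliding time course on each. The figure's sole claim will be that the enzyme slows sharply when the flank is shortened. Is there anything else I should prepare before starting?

Frog histones with the yeast enzyme make me pause. That pairing causes trouble when someone wants to know how fast INO80 really goes or how it reacts to nucleotide. It gives a much lower rate on a long flank and hides the rearrangement caused by ADP/BeFx. For those questions I would be purifying yeast H2A, H2B and H3.

This figure, though, claims only that a shorter flank slows the enzyme. Going from 80 to 40 bp cuts the rate roughly a hundredfold with either histone source. New octamers would take work and lead to the same conclusion, so the nucleosomes I'm being given are right for the job.

I'll use 40 nM enzyme and 10 nM nucleosomes, with buffer, temperature and ATP matched between constructs and a no-ATP lane for each. The short-flank reaction needs a much longer time course, so I'll extend its sampling. Then I'll fit both curves and present the ratio of rates, going ahead with the Xenopus material as planned.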